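Preservation solutions are supposed to let chilled lung slices resume work when warmed. Over several weeks, including iron chelators reduces that metabolic recovery, perhaps by removing iron the cells need. A live/dead stain misses the loss, because it asks only whether membranes are intact.

Milk agar is used to identify Pseudomonas bacteria that contribute to digesting protein. A clear halo mainly reveals one secreted enzyme, but growth requires a second. Mutants that rely on their neighbors for the second still make halos and are miscounted as contributors.

Each test confirms one requirement and gets credited with them all.

**Exercise**

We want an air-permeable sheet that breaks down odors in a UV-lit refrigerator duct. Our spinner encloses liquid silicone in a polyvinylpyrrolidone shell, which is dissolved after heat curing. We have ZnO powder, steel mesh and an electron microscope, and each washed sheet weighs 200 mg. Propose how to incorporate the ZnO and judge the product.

**Solution**

This product must clear two hurdles, forming fibers and keeping them, and evidence from the first will overcount those that clear both. Smooth fresh fibers correspond to the stain or halo, and airflow to metabolism or growth. Since the shell supports even a faulty core, microscopy could endorse a sheet that blocks the duct.

Better testing alone won't make a working sheet. Mixing ZnO into the shell can yield normal fibers that become an almost airtight film, retaining only about 1 wt% ZnO. Mixing of core and shell may contribute. Add the particles last:

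- Spin plain fibers onto mesh at 100 °C and cure there for 24 hours.
- Rinse three times in ethanol.
- Immerse in 80 mL isopropanol containing 28 mg ZnO.
- Illuminate at 365 nm and 5 mW/cm² for two hours.
- Rinse, dry and measure airflow beside several particle-free sheets before testing odor removal.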